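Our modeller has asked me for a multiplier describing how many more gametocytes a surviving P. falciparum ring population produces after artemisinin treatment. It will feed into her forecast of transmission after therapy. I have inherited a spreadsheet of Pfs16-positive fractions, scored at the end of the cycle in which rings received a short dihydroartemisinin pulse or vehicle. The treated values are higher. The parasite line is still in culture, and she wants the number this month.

Her forecast needs developing gametocytes, and my spreadsheet may reflect only drug-induced marker expression. Using its ratio could create a transmission increase that does not exist. Evidence on this mismatch is too thin to supply a correction factor, so I will repeat the pulse at a dose most parasites survive, blocking multiplication with N-acetylglucosamine after washout. For each arm I will calculate 100 × day-4 gametocytaemia / day-1 parasitaemia, accepting only D-shaped or elongated gametocytes. She gets the treated-to-vehicle ratio of those rates, plus the gametocytaemias. Until then, I will mark the increase as unconfirmed.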